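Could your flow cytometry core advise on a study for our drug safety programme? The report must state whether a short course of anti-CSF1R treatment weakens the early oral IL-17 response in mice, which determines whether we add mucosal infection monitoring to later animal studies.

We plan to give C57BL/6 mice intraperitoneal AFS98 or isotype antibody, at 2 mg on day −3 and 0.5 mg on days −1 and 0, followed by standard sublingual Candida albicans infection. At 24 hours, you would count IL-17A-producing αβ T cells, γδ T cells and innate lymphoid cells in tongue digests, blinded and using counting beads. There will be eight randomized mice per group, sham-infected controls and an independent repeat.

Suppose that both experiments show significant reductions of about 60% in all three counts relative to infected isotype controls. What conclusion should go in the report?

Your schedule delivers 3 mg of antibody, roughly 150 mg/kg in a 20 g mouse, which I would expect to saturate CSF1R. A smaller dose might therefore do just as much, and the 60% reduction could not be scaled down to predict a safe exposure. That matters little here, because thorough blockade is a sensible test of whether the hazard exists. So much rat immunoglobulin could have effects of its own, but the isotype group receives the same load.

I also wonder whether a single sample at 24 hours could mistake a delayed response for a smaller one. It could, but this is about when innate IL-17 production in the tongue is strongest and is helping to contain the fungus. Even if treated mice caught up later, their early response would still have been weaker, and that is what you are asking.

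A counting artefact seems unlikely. Beads give absolute numbers regardless of any shift in the other cells of a digest, while randomization, blinding and an independent repeat make bias or one poor preparation implausible.

The counts will not tell us which phagocytes, if any, have disappeared from the tongue. Could that gap undermine the conclusion? It would if you were using AFS98 as a tool to show that a particular cell drives IL-17 production, because even thorough blockade might remove some populations and spare others. Here the treatment itself is what you are assessing. Any of those routes would leave the same measured deficit and lead to the same safety decision, so the report need not wait for a depletion analysis.

I would go ahead as planned. Given those results, state that the regimen tested weakened the early oral IL-17A response, with about 60% fewer producing cells in each of the three populations at 24 hours, without naming a responsible phagocyte. Because IL-17 is central to oral defence against Candida, add mucosal infection monitoring to later animal studies.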